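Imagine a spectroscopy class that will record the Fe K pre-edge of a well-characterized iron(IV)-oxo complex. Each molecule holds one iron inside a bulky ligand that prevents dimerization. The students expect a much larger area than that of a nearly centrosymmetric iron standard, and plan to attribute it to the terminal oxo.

**1. When would that reasoning be unsafe?**

It is unsafe for a diiron(IV) core of unknown topology, where calculations show that an asymmetric closed core with terminal hydroxide can be intense without a terminal oxo.

**2. Could that alternative exist here?**

It could not. This complex has one iron and cannot dimerize, so no bridged core can form.

**3. What should the students conclude?**

The short iron–oxo bond strongly breaks inversion symmetry, allowing 3d–4p mixing. They should normalize both spectra alike, compare background-subtracted areas and attribute the extra intensity to the iron–oxo unit as planned.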